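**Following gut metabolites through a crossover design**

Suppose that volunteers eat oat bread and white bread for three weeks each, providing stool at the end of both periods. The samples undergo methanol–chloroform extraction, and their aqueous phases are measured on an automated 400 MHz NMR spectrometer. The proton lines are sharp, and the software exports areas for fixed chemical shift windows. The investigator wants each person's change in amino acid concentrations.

Most analysts would first scale the areas to TSP and take paired differences. However, these extracts can retain broad background at 1–5 ppm despite sharp lines. Each area gains the mean background height times the window width, which affects weak signals most. Because background varies between samples, neither pairing nor normalization cancels it.

Overlay the spectra at equal scale. If their baselines spread apart, preferably prepare all samples again as fecal water passed through well-rinsed 3 kDa filters. Otherwise, filter matched aliquots from both periods as references and correct the existing spectra.

From each point, subtract the lowest intensity within W Hz on either side. Then subtract the mean of the signal-free first sixteenth of the result. Try widths around 175 Hz, a starting value for rat feces at 700 MHz that needs retuning here. Apply the width that best reproduces the reference baselines throughout, omit the water region, and reintegrate.

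Evidence for this correction is limited and mostly visual, so confirm important concentrations by standard addition.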